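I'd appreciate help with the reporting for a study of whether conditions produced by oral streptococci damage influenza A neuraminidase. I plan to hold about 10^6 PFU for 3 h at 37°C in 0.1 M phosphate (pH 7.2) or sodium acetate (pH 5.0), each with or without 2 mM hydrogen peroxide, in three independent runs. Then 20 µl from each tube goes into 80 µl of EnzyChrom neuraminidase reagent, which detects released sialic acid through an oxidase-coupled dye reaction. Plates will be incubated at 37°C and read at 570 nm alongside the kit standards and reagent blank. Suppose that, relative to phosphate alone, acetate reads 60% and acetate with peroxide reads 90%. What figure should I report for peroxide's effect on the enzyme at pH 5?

You shouldn't report a figure from these readings, because the apparent 50% increase (90/60) can't be attributed to the enzyme.

The kit detects sialic acid by generating hydrogen peroxide, which then oxidises the dye, so your added peroxide produces colour directly. A 20 µl sample at 2 mM carries up to 40 nmol, or 0.4 mM in the well, while such dye reactions respond to micromolar amounts. Little in plain buffer would destroy it in 3 h, and even a small remainder could explain the rise or conceal real damage. The reagent blank contains no added peroxide, so it won't correct for this.

Treat all samples with catalase after the exposure, then remove the catalase, for example by pelleting and washing the virus, since it would consume the kit's own peroxide. Resuspend everything in the same buffer, which also removes any effect of acetate on assay pH, and check that virus recovery is comparable. Once identically processed virus-free controls read at background, report acetate with peroxide relative to acetate alone.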